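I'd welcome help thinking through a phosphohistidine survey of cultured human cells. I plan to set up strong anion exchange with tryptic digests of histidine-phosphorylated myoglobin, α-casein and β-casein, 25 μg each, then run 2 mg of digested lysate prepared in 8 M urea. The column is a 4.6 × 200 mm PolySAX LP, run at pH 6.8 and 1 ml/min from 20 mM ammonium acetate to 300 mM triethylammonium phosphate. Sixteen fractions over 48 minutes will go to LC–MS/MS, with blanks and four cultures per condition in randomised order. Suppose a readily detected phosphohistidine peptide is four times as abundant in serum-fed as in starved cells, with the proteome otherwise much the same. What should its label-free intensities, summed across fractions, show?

My first thought is how much phosphohistidine survives, since its phosphorus–nitrogen bond is sensitive to acid and heat. Separation at pH 6.8 is reasonably protective, but the triethylammonium phosphate must be removed, and desalting and acidic LC will cost some signal. The comparison, however, is between the same peptide in two conditions. Hydrolysis is approximately first order, so equal handling removes the same fraction from each. If only 30% survives, four units and one unit become 1.2 and 0.3, preserving the ratio. To erase the difference, recovery would have to be four times worse specifically in the fed samples. Unequal autosampler waits could matter over such a long queue, but randomised order should turn that mainly into scatter.

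Next I wonder whether the standards represent the lysate. A 75 μg mixture of three proteins is very different from 2 mg of cellular digest, and myoglobin peptides need not share the stability of my target. I therefore couldn't use their recovery to calculate absolute amounts. But they only serve to set up the separation and don't enter the ratio. The fed and starved digests have the same load and much the same composition, so competition on the column and ion suppression should be similar. Two milligrams is also a reasonable load for a column of this size.

Finally, the peptide could straddle a fraction boundary and divide differently between runs. Summing across fractions largely handles that. Different suppression in neighbouring fractions, or a small tail falling below detection, could shift the ratio modestly, but this is unlikely to matter much for a readily detected peptide.

I expect the summed intensities to be about four times higher in serum-fed cells, a log2 difference near 2, with ordinary label-free scatter. Absolute recovery may be well below complete, but the relative change should survive.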